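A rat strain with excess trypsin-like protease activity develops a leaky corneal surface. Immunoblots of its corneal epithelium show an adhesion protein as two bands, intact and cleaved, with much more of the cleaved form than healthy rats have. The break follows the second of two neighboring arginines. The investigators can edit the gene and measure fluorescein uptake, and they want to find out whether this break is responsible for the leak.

A cleaved band reports cutting, but it says nothing about whether the intact protein works. A leak can therefore arise from too much cleavage or from an edit that disables the protein, and the two must be measured separately.

Let r be cleaved signal divided by intact signal on one blot. Disease adds r_disease − r_healthy. An edit carried on the disease background removes r_disease − r_knockin. Hence:

Suppression = (r_disease − r_knockin) / (r_disease − r_healthy).

Recognition depends chiefly on P1, the arginine just before the break. Converting it alone to glutamine can bring suppression near one. Editing the neighbor then has little left to gain, yet could cost nearly all function. It follows that you should start with the single change and extend it only if substantial cleavage remains.

Function needs its own references, since normal abundance, localization and dimerization do not establish it. Compare survival, histology and fluorescein uptake in otherwise normal homozygotes, wild types and both knockouts. A substrate-null pattern invalidates the rescue test, and a protease-null pattern suggests necessary cleavage. These comparisons also test the design rule, which comes from just one mouse protein.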